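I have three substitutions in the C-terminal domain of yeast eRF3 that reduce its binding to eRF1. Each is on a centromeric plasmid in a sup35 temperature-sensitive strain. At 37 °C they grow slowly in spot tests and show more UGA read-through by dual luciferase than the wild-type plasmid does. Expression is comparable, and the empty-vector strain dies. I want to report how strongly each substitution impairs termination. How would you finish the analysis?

What stands out is that your variants bind eRF1 weakly and were tested in cells that still make another eRF3. That protein may linger at 37 °C, inactive but occupying eRF1. Wild type can win the partner from it far more easily than your variants can. Both the slow growth and the read-through may therefore exaggerate their defects at that very temperature, however well expression is matched.

1. Build a host without resident eRF3, since everything else depends on it. Either shuffle your plasmids into a sup35 deletion strain or shut off chromosomal SUP35 with a doxycycline-repressible promoter. Check removal by blot, using a size or tag difference to identify each protein.
2. Spot both hosts carrying the same plasmids. A partly defective variant with intact eRF1 binding is a useful control, because its score should hardly change.
3. Run the new host at 30 °C and 37 °C to reveal any heat sensitivity in the variants.
4. Repeat the luciferase assay there. Percent read-through is 100 × (firefly/Renilla for the stop codon)/(firefly/Renilla for a sense codon). Use these values to describe each substitution.
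5. Set the two hosts' 37 °C results side by side. Improvement limited to the weak binders indicates competition, and you can check by adding back temperature-sensitive eRF3. Whatever impairment survives removal is the variant's own.

Include any well-complementing variants you have, because with proteins that form assemblies with themselves, resident subunits can hide a defect.

The support for competition in eRF3 is qualitative, temperature effects have not been excluded, and labs disagree on the direction of bias. You will have to measure it for each variant. Until you do, describe the result as poor complementation of the temperature-sensitive strain and mention that competition could contribute.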